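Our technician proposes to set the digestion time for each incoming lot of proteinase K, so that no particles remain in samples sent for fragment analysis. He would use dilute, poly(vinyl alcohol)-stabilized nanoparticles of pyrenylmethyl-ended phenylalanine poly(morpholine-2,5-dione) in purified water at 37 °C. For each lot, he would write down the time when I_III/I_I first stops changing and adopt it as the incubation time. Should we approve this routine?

His rule would stop digestion too soon. The ratio climbs from about 0.6, flattens at a peak and then drops partway back, and at that peak roughly a third of the dynamic light scattering count rate remains. He should verify the rise and count-rate loss with 2 mM NaOH against untreated blanks over 24 hours at 37 °C. Earlier peaks then identify faster-degrading polymers and probably more active lots, which scattering can confirm, but they give no completion time. Have him set incubation times by following count rate beyond the peak towards a particle-free background.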